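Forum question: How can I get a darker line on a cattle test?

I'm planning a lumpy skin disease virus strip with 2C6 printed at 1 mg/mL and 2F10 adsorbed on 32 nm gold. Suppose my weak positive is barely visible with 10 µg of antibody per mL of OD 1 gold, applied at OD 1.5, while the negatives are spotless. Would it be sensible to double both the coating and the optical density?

Best answer: Yes, double both.

The time to hesitate is when a single monoclonal does the capturing and the detecting. Strips with 2F10 in both positions lose signal as you add conjugate or pack more antibody onto each particle, although labs working with other single-antibody tests don't all see that direction.

Your membrane carries 2C6, which recognizes a different epitope. With that capture antibody, 2F10 gold generally gives a darker line as loading and OD go up. Your proposal lands on the recommended recipe for this pair, which is 20 µg per mL of OD 1 gold, applied at OD 3.

Hold the volume per strip constant and run the new conjugate beside the old, in duplicate, on negatives and your weak positive. Then confirm the gain with serial antigen dilutions. Leave the antibodies in their present positions, since 2C6 on the gold produces strong nonspecific signal.

You have another large gain available, because printing 2C6 at 2 mg/mL roughly triples the signal compared with 1 mg/mL. Make the richer conjugate, and print your next membrane at 2 mg/mL.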